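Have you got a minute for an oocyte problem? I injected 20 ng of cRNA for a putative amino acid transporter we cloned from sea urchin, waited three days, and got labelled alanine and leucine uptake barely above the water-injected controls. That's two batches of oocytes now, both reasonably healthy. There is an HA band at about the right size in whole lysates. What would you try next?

I'd check whether it reaches the surface, since a lysate band only proves translation. Use surface biotinylation or HA staining of sections, and include a known transporter as an uptake control.

1. If it is stuck inside, co-inject the likely partner: 4F2hc or rBAT for an SLC7 light chain, or collectrin or ACE2 for a B0AT-like protein, ideally the urchin version. Also try untagged cRNA and four to five days of expression.
2. If it is at the surface, vary the conditions. Seawater has roughly five times the sodium of ND96, so raise sodium as tolerated, with osmotically matched controls, and try 15 to 18 °C and pH 6 to 8.
3. Alanine and leucine may be the wrong substrates. Screen acidic, basic and other neutral amino acids, guided by phylogeny. Voltage clamp is quickest, though it misses electroneutral transport.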